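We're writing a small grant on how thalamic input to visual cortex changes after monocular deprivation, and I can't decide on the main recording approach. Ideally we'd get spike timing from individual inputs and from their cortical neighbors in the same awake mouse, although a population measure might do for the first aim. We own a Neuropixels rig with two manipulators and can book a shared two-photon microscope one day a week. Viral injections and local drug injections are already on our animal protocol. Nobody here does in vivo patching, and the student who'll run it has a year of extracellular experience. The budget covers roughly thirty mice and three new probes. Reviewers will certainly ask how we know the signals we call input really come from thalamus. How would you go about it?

I'd use paired Neuropixels recordings in dLGN and retinotopically matched V1. That gives you spike timing on both sides, suits your student, and answers the reviewers directly because you record the inputs at their cell bodies.

- For aim one, measure each eye's responses in dLGN alongside the early layer 4 current sink in binocular V1. This population measure works even without connected pairs, though it includes some cortical contribution.
- For aim two, identify putative connections from narrow cross-correlogram peaks at about 1 to 4 ms, corrected for shared stimulus drive, and compare spike transmission between groups. Expect few pairs per session. Map receptive fields before placing the V1 probe, since alignment largely determines yield, and collect at least an hour of noise stimuli and gratings.
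- For validation, confirm dye-labeled tracks and, in a subset, finish with cortical muscimol, roughly 100 nL at 1 mg/mL. The presynaptic component of the dLGN spike-triggered field should survive while local firing disappears. Channelrhodopsin in dLGN can add evidence that the cortical cells receive direct input.

I'd allocate six mice to pilots, ten each to deprivation and sham, and four to losses, keeping one probe spare. Seven days of deprivation is a reasonable start in adults, or three to four during the critical period. Treat the mouse as the unit of replication, and match firing rates when comparing transmission, because deprivation can change dLGN activity too.

If pairs prove too scarce, try recording thalamic axonal spikes directly in V1 with a shallow-angle insertion along layer 4. That puts inputs and neighbors on one probe. Keep small units during curation, and look in their averaged waveforms for a brief spike followed by a second peak lasting over 1 ms across many channels. Cortical muscimol can cut these axons' firing to roughly a fifth, so look for residual firing beside nearly silent neighbors, without requiring an unchanged rate. These signs may not hold in every preparation, so check in pilots that tetrodotoxin in dLGN (100 nL, 100 µM) abolishes the remaining spikes, or use optogenetic tagging from dLGN. Two-photon imaging of GCaMP-labeled dLGN boutons is better for following the same inputs across deprivation, but loses spike timing and would strain your weekly slot.

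For the application, one convincing connected pair from a pilot would be your strongest preliminary figure.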